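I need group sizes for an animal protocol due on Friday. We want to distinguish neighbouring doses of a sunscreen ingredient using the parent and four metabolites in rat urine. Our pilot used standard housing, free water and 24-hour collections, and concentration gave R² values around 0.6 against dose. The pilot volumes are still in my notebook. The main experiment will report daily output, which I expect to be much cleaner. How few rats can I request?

A calculation that assumes cleaner data would probably leave you underpowered. Under your conditions, dilution may contribute little scatter, and multiplying by volume adds collection error. Most analytes could worsen, with even polar metabolites gaining only hundredths in R², if anything.

The evidence is narrow, so type in those volumes. For each analyte, compare the dose fits of concentration and concentration × volume, resampling rats within dose groups to get an interval for the R² difference. Switch only for a convincing gain, then calculate group sizes from the chosen measure's observed variance.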